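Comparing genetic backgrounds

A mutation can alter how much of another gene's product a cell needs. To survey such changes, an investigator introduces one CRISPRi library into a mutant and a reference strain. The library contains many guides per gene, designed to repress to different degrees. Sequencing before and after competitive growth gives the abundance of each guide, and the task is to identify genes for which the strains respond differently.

Two summaries of each gene are needed. The area between the strains' fitness curves detects changes in genes that respond gradually. It can fail for a gene that is highly sensitive in the reference and more so in the mutant, because the curves share a plateau over most of their length. They part only among the weakest guides, so fitted fitness at zero predicted strength must also be compared.

Begin with log2 fold changes, normalized to non-targeting guides and measured over equal generations. With strength s scaled between 0 and 1, describe each gene in each strain by

f(s) = B/(1 + exp(−H(s − M))).

Here B sets the depletion plateau, H the steepness and M the midpoint. A prediction of zero does not guarantee an absence of repression, so M may be negative and f(0) must not be fixed. Uniformly depleted genes stay in the analysis.

The area score is the average of f_mutant(s) − f_reference(s). The weak-end score is that same difference at s = 0, or at the smallest strength represented in both strains when no guides lie near zero. Negative scores indicate a greater cost to the mutant.

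Estimate 95% intervals by posterior sampling or paired bootstrapping, including variation among replicates. A gene qualifies when either interval excludes zero, and false discovery control should treat both sets of tests together. The final result is the union, annotated with direction and source. Demanding that both scores pass would discard precisely the genes that the second was meant to find.

Between-strain scatterplots of each measure should mostly follow the diagonal. Assess hits against any general shift, recognizing that the shift may itself be biological. Weak-end calls need agreement among several adequately counted weak guides. In individual retests against non-targeting controls, expect a strain difference with weak guides and poor growth of both strains with strong ones.

The gain is not well established and should be checked by such retests. It is small when weak guides harm neither strain. When they saturate in both, the gene is unresolved unless earlier samples separate the curves.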